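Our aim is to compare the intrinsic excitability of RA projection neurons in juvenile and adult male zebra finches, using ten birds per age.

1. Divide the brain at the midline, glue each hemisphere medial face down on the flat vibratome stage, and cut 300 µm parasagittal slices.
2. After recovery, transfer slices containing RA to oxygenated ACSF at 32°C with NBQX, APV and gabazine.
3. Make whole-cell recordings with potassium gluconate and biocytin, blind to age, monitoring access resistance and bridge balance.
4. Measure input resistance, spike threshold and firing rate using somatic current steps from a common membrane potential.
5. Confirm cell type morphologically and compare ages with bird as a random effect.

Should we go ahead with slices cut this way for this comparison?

RA lies in the caudal arcopallium, well away from the midline, so I would not expect either the dividing cut or the glue on the medial face to damage it. That face gives a flat, reproducible base at both ages, and the nucleus is large enough that each hemisphere should yield one or two useful 300 µm slices.

I then consider what the blade separates from these neurons. A flat parasagittal cut may sever many of the fibers arriving from HVC and LMAN, which would matter if the aim were to stimulate those pathways. Here, current is injected at the soma with AMPA, NMDA and GABA-A receptors blocked, so preserving those inputs with an angled cut would gain little. The outgoing axons to the brainstem will be cut in any plane. Spikes begin in the initial segment, close to the soma, and I expect that to survive in healthy cells below the slice surface.

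Lost dendrites concern me a little more, because truncation can raise input resistance, and the arbors may differ with age. However, these dendrites spread around the soma over distances comparable to the slice thickness, without a single long apical trunk that another orientation would rescue. Some distal branches will be lost, but I see no reason to expect this plane to bias the comparison more than another. The planned biocytin fills will also make badly truncated cells apparent and distinguish projection neurons from interneurons.

Adult tissue is more heavily myelinated and may be harder to patch, which could distort apparent threshold through poorer access, but access resistance and bridge balance are already monitored. RA projection neurons also tend to fire spontaneously, and starting from a common potential puts the two ages on the same footing. Treating bird as a random effect keeps several cells from one animal from counting as independent birds.

I am confident that this cut suits the comparison, and I would go ahead as written.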